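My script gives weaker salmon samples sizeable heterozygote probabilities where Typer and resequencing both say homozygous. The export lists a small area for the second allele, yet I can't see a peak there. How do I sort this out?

Most likely your script is treating baseline noise as evidence for the second allele. The software measures area at each expected mass even when there is no real peak, so a small positive value is normal. In a weak spectrum, that background becomes a sizeable fraction of the total.

First export each peak's area uncertainty and subtract it from that peak's area before calculating the allele fraction, setting negatives to zero. Mark the result missing if the corrected areas sum to less than about 3, tuning that cutoff on your no calls. A noise area is often close to its uncertainty, so homozygotes should tighten while heterozygotes barely move. The gain varies by assay, so plot total signal against allele fraction before and after.

If scatter remains, plot the absent allele's area against the present allele's area for your confirmed homozygotes, assay by assay. A roughly constant floor means noise. If it rises with the main peak, look for a salt adduct about 22 or 38 Da above another peak, although that should be visible in strong samples.

Estimate the remaining background's mean and spread for each assay and allele from those homozygotes. Then calculate genotype likelihoods from both areas, including that background, or let the variance of the allele fraction grow as signal falls. Fit all three clusters from real samples, since heterozygotes are rarely exactly 50:50 and homozygotes can sit well away from 0 and 1.

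As a quick fallback, use the exported signal to noise ratio, treating a second peak below about 3 as undetected. Only accept a homozygote if the main peak is strong enough that its partner would have shown, and otherwise mark it missing. Test any fix on diluted known heterozygotes too, so you know you aren't erasing real ones.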